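A free energy curve fitted to simulation data can sprout ripples when the noise is fixed at the measured sampling error. With no allowance for its own imperfections, the model abandons smoothness and chases every residual. Longer simulations do not remove the underlying mismatch.

Gene-knockdown screens grown for unequal times are often compared by dividing log abundance changes by generations. If the changes are not proportional to generations, possibly because counts hit a floor, false hits appear in every replicate.

Both analyses impose a rule whose failure contaminates the estimates, and repetition cannot cure it.

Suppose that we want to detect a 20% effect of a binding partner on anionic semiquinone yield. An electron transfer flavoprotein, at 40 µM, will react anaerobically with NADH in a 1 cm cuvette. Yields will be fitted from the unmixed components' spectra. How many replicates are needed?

The imposed rule is now the radical's spectrum, and the contaminated estimate is its concentration. Binding can decrease semiquinone absorbance while increasing its yield. With a semiquinone-minus-oxidised coefficient of 6 mM⁻¹ cm⁻¹, losing 0.05 absorbance conceals about 8 µM, at least the whole effect sought. No number of replicates recovers it.

Refitting alone is also unreliable, since dimmer radicals resemble fewer radicals. First measure the optical change, by mixing preformed semiquinone with partner and comparing with the dilution-corrected sum of their spectra. Next, quantify pilot endpoints with and without partner by electron paramagnetic resonance, calibrated against semiquinone standards. Set the replicate number from the scatter of those radical counts.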